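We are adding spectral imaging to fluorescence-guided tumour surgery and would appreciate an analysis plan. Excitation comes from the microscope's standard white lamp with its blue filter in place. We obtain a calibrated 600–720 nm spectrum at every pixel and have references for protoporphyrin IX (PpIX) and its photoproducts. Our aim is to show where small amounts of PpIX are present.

Conventional unmixing makes the background decrease, as autofluorescence does. Yet lamp light leaking past your filter can make it increase, so that constraint adds uncertainty and probably hides weak PpIX.

Use nonnegative fluorophore amplitudes plus an unconstrained line, b₀ + b₁(λ − 660)/60, whose slope may point up or down. For each pixel, multiply (AᵀA)⁻¹, where A is the design matrix, by the residual variance to get the covariance. Show PpIX only where its amplitude exceeds its 99.99% confidence half-width. The line is not proven optimal, so check that blanks leave patternless residuals.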